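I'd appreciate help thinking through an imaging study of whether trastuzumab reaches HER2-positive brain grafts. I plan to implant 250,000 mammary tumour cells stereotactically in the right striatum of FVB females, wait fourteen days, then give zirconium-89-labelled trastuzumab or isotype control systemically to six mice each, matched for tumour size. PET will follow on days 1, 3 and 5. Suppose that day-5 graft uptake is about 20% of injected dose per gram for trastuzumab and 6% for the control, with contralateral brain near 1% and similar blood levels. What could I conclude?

Let's follow the zirconium from the syringe to the image. It first circulates on antibody, with some removed by liver and spleen. Your similar blood levels indicate that both groups of grafts receive a comparable supply. Label still inside vessels contributes little, since a blood volume of a few percent would give roughly 1% of injected dose per gram or less.

Next, antibody has to leave the vessels, and the needle injury could help it do so. However, most of that leak should have subsided by fourteen days, leaving the tumour's own abnormal vessels as the likelier route. Both groups also had the same surgery, and two similarly sized IgGs should leak alike. To explain 20% against 6%, the trastuzumab grafts would need to be systematically about three times leakier, which is implausible with matched tumours. The control's 6%, against 1% contralaterally, already shows you the nonspecific entry and retention.

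Once in the tissue, unbound antibody can drain away, while trastuzumab binds HER2 and some is internalised and degraded. Its zirconium stays trapped in the cells, so day-5 signal reflects cumulative delivery and overstates the intact antibody remaining. Any zirconium released in the circulation goes mainly to bone, but skull spillover should be small in the striatum and similar between groups. Finally, PET blurring will tend to understate uptake in small grafts, to a similar degree when sizes are matched.

You could conclude that systemic trastuzumab reaches these grafts and accumulates in a HER2-specific way, at about 3.3 times the control level, an excess of roughly 14% of injected dose per gram. That conclusion holds for established, implanted tumours with a locally permeable barrier. It does not show passage across an intact blood-brain barrier, access to micrometastases, or an even or therapeutic distribution within the graft.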